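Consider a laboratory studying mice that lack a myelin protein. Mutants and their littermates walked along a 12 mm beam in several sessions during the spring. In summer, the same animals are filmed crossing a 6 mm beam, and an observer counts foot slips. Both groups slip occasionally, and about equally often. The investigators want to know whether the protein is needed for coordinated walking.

A verdict of "normal coordination" would treat slips as a measure of coordination alone, when they also reflect learned skill. The wide beam was practice for the narrow one, and clumsy mice that can still learn may have caught up. Identical schedules give no protection, because mutants may gain more from each session than controls. Narrowing the beam or adding animals cannot exclude this.

Begin by listing every mouse's motor tests, with ages and trial counts. Then run the narrow beam with littermates that have never had a motor test. If there are none, use a difficult, unfamiliar task, such as a ladder with irregular rungs, and repeat the beam that week so that ageing cannot explain a discrepancy. Inspect each trial and sex before pooling.

A deficit confined to untrained mice or the new task suggests compensation, whereas normal performance there supports preserved coordination. Until then, report "no detectable difference in beam-experienced mice; compensation through practice cannot be excluded."

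Evidence for such masking is limited and comes from the rotarod. To check it on beams, randomise littermates to practice or none and compare the genotype gaps at one age.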